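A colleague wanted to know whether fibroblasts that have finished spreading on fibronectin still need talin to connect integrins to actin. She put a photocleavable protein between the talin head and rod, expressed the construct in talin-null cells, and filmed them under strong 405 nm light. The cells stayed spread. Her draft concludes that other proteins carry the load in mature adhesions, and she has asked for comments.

The conclusion is premature, because nothing shows that head and rod separated. Tension cannot be trusted to make PhoCl or PhoCl2c release quickly. In talin they can fail even near 1,000 mW/cm², for unknown reasons.

I would rebuild with the noncovalent AsLOV2-Zdk2 pair, which holds talin-scale loads for minutes in darkness and opens under roughly 300 times weaker light. Split talin-1 after residue 447, making head–mCherry–AsLOV2 and Zdk2–YPet–rod. Above all, use AsLOV2 V416L, whose slow rebinding keeps links from reforming between pulses.

Confirm that the chains restore spreading together in the dark and that neither does alone. Image at 514 and 561 nm, since 488 nm activates the switch. Then apply repeated 458 nm pulses, starting near 3 mW/cm² with four scan iterations. Treat a light-insensitive AsLOV2 control identically, and check that it does not respond.

Follow both colors and compare cell area with baseline. Expect the rod to move inward, the head to stay behind, and the cell to collapse within tens of seconds.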